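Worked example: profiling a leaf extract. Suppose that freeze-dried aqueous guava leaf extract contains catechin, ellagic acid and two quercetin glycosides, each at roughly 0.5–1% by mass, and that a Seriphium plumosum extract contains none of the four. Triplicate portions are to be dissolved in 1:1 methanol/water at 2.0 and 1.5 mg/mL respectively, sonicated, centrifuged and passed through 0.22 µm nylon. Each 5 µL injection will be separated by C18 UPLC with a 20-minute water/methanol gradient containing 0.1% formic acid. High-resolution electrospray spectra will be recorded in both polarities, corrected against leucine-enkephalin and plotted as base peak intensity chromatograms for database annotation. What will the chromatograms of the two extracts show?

The guava chromatograms will show peaks for catechin, ellagic acid and the two quercetin glycosides, among other leaf constituents. The Seriphium chromatograms will show that plant's own pattern, without these four.

At 2.0 mg/mL, each compound is present at roughly 10–20 µg/mL, so an injection delivers about 50–100 ng. All four ionise well in negative mode. Catechin should elute first, giving [M−H]⁻ at m/z 289.07, followed later by ellagic acid at 301.00 and the glycosides, for example at 433.08 for a pentoside or 463.09 for a hexoside.

Could background ions hide or imitate these peaks? A base peak trace plots only the strongest ion in each scan, so background can conceal trace constituents. However, tens of nanograms of these phenolics should stand well above ordinary background, and common contaminants will not match their accurate masses. Solvent and instrument ions will also be shared by both extracts, so they cannot create a guava-specific pattern. The four peaks should therefore distinguish guava clearly in all three replicates.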